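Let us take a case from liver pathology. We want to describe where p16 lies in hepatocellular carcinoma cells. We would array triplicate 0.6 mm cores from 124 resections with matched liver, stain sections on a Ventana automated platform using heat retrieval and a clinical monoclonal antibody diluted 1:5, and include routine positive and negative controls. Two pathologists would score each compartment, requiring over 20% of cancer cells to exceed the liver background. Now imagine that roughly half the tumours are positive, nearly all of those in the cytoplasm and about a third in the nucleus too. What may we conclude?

I first ask whether the cytoplasmic colour could be background. Hepatocytes contain abundant biotin, which heat retrieval can unmask, and a 1:5 dilution sounds strong. However, clinical antibodies are often supplied prediluted, and biotin is irrelevant with multimer detection. An artefact would have to exceed matched liver in about half the tumours while escaping the negative controls. That seems unlikely, provided those controls include tumour sections without primary antibody. Cytoplasmic p16 is also entirely credible, since this small protein commonly stains in both compartments.

I also wonder whether small cores miss patchy nuclear staining. Triplicates may misclassify some cases near the 20% threshold, but sampling would have to miss nuclear staining systematically to reverse so large a difference, and both compartments are scored in the same cells.

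I would conclude that roughly half these carcinomas show p16 immunoreactivity above matched liver, predominantly in the cytoplasm. That means about 60 tumours, with about 20 also positive in the nucleus. The others fall below the nuclear threshold, which does not mean their nuclei lack p16. The description stands, although it does not establish active nuclear export, loss of cell-cycle control or a cytoplasmic function.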